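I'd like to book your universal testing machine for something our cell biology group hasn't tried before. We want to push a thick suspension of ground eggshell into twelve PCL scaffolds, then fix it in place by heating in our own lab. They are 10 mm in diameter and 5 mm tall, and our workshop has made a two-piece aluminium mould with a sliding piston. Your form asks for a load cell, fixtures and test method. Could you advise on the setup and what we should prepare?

I'd use a 5 kN load cell, flat compression platens and a single displacement-controlled stroke with force and travel limits. Specify 100 to 200 mm/min right up to the target force. Ordinary test speeds of 1 to 5 mm/min can leave little coating, probably because the liquid drains before the eggshell gets in.

Try 100 N (about 1.3 MPa) on a spare, then increase stepwise, staying below yield, checking height and sectioning for penetration. Use the lowest load that fills the centre. If the force overshoots, lower the stop trigger before reducing speed. A stop collar on the piston protects the scaffold, but set the travel limit just short of contact.

Bring four to six spares, dry weights, the mould, a spatula and a drip tray. Check that the mould vents below the scaffold and leaves about 1 mm around it for packed powder, which supports it during heating. Sieve the eggshell to below a fifth of the pore width, start around 60 wt% solids, and stir before each fill.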